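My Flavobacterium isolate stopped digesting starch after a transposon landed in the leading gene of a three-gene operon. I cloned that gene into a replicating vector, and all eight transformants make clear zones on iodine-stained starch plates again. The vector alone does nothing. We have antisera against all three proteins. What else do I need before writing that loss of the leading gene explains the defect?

A plasmid carrying one gene can also revive the silenced genes behind it, even in every transformant. Recombination with the chromosome is the likely but unconfirmed route, and your empty vector lacks the sequence to mimic it.

Blot for both downstream proteins in wild type, mutant, vector control and transformants, using the cultures you score for clearing. Check the transformants for integration by junction PCR and for repair with chromosomal primers beyond the cloned fragment. Make your claim if clearing returns without those proteins. If they reappear, the responsible gene remains unidentified.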